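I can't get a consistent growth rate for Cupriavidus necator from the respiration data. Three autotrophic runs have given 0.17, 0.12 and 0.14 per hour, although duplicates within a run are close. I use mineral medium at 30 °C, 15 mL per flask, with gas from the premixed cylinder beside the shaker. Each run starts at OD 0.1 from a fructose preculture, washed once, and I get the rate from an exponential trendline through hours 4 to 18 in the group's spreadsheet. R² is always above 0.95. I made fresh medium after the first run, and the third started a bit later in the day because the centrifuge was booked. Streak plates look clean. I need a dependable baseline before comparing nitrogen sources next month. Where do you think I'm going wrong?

The likeliest problem is your fixed window of 4 to 18 hours. Fructose-grown cells need time to adapt to autotrophy, and that lag depends on preculture age, which would explain why duplicates agree but runs don't. The late hours may also include hydrogen or oxygen transfer limitation. Both lower the fitted rate, and R² can exceed 0.95 regardless.

Check the cylinder label. With only a few percent oxygen, OTR can round into its plateau over hours, probably partly because headspace oxygen falls as demand grows. Exclude that whole shoulder, since growth is already restricted while the curve is still rising.

Plot ln(OTR) against time for all three runs and refit only the straight part, ideally over at least two doublings and the same OTR range.

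- If the straight parts are parallel but shifted, it was lag, and you may already have your baseline.
- If they bend at a similar OTR, suspect gas transfer. Fit below the start of the bend, and check that a 10 mL fill raises it.
- If the slopes still differ, suspect preculture carryover, including stored PHB, then check starting pH and gas flow.

For next month, I'd use an autotrophic preculture, harvested in exponential growth at a fixed OD. If you must use fructose, standardise the harvest OD and the time from washing to inoculation, and book the centrifuge ahead.

Confirm the baseline in three independent runs, then include your usual nitrogen source in every comparison, fitting each curve separately because the lags may differ.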